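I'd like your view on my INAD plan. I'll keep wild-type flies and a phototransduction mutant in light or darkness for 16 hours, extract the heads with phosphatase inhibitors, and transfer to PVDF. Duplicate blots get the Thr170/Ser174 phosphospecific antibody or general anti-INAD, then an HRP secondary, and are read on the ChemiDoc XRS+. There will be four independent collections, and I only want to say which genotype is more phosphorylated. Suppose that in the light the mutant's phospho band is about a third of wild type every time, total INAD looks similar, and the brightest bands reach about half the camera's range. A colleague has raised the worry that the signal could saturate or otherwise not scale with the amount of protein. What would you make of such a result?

Let's draw the curve your colleague has in mind, with phosphorylated INAD along the bottom and band intensity up the side. It rises and then may flatten, and we need to ask whether that could put our two genotypes in the wrong order.

We can take the camera first. The brightest bands reach about half its range, so we aren't clipping pixels. That leaves the membrane, antibody binding and HRP substrate, any of which can level off before the camera does. But flattening pulls strong and weak bands together, so if we see one third, the real gap would be larger. A threshold at the faint end, or too much background subtraction, could exaggerate the gap, but more protein would still give more signal. To reverse the order, we would need something like severe substrate burnout, which usually gives conspicuous hollow bands and is unlikely to produce the same ratio four times.

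Now we put the total INAD blot beside it. Could that one be flattened enough to hide a shortage of INAD in the mutant? This is the more relevant version of the worry, but the mutant would need to have only about a third as much protein while its band looked the same. With comparable head loading and ordinary, unclipped bands, that takes severe compression, and we have no sign of it. A short dilution series of wild-type extract would show this directly, and we would want one before quoting an exact fold change.

So we can take the result as it reads: after 16 hours in the light, INAD is less phosphorylated at Thr170/Ser174 in the mutant than in wild type. We should describe one third as the ratio of band signals, since the true ratio may differ somewhat, but the ranking you want is supported.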